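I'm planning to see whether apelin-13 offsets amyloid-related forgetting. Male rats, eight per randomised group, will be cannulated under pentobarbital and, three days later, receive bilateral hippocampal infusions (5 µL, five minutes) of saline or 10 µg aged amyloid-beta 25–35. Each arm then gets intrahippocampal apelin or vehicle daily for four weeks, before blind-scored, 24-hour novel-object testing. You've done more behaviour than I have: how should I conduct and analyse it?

Your comparisons rely on the procedure affecting all four groups alike. Cannulation and a 5 µL infusion, which is large for the hippocampus, will cause some injury, and daily dosing adds more. However, every group receives the same surgery and infusions, so this cannot by itself produce an amyloid deficit. It would fail to cancel if it left even the controls at chance. That is unlikely, because object recognition relies heavily on perirhinal cortex and usually survives local cannula damage, and your saline/vehicle group will check it directly. Keep daily infusions to about 0.5–1 µL per side, and verify placement and damage histologically.

Apelin could also alter activity or interest in objects, changing how much the rats learn. This would need to be large enough to change sample-phase exploration, which you can measure. Infusing after each day's behavioural session will minimise acute effects.

The design is sound, so I would run it as a two-by-two factorial. Habituate the rats to the empty, dimly lit arena for ten minutes on two or three days. Give them five to ten minutes with two identical objects, then 24 hours later give a five-minute test with one familiar copy and one novel object. Use objects of similar appeal, counterbalance identity and side, and clean between animals. Score nose-directed exploration within 2 cm, excluding sitting on objects, and set a minimum beforehand, such as 20 seconds during sampling. Calculate each rat's discrimination index as novel minus familiar time, divided by their sum. Confirm that saline/vehicle rats score above zero, then run a two-way ANOVA with planned comparisons of amyloid/vehicle against saline/vehicle and against amyloid/apelin. Report total exploration and locomotion alongside. An amyloid deficit that apelin reduces supports your hypothesis, while an interaction is needed to show that the benefit exceeds any general memory enhancement.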